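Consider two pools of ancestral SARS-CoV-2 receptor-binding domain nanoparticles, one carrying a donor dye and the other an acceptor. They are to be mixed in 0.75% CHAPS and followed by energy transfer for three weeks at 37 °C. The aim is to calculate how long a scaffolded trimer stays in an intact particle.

Transfer rises whenever dyes approach, so initially slope(observed) = slope(exchange) + slope(damage). Residence time follows only if the damage term is negligible.

A reported 49 °C melting point suggests it is. However, one such trimer melts near 37 °C in this buffer, and its particles begin losing receptor binding within a week there. At 22–27 °C, or chilled, binding and size last four weeks.

Because detergent effects aren't consistent between labs, locate your own limit by melting labelled material with and without CHAPS. Then measure exchange at 25 °C, or lower if unfolding in CHAPS begins sooner.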